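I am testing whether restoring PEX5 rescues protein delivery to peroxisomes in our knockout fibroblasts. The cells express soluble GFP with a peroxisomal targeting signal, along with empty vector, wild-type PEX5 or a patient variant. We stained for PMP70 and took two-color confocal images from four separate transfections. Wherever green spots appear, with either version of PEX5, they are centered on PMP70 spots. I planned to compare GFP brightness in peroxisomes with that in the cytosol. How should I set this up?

Your planned ratio suits these images. It would be unreliable if the reporter collected in carriers next to peroxisomes, because the mask would exclude the delivered protein and a local reference region might include it. Your green spots are centered on the marker with both constructs, as expected for a soluble protein imported into the matrix, so go ahead.

Segment peroxisomes from PMP70 alone, keeping the procedure identical across groups. Subtract the off-cell background from the GFP image. For each cell, divide mean GFP within the peroxisome mask by mean GFP in cytosol clear of the spots and the nucleus. A value around 1 means no detectable enrichment, and rescue should push it higher.

Keep transfected cells with entirely diffuse GFP in the analysis, since leaving them out would flatter a weak variant. Match expression levels as closely as you can, and avoid saturated images. Finally, calculate one mean per construct per transfection, and use those four sets of means to place the variant relative to empty vector and wild type.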